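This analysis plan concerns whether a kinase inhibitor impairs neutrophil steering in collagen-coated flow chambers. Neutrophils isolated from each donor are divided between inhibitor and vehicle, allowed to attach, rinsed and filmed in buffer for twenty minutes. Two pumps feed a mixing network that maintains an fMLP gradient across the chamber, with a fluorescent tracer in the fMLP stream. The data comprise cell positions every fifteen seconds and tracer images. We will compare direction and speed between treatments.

Tracks can reveal chemotaxis only if a directional cue persists while they are recorded. When thrombi supply the cue, whole blood must keep flowing, since washing it away slows neutrophils and abolishes their upstream preference, probably by ending platelet-driven attractant release. In this study the pumps supply the gradient, and nothing depends on thrombus growth. We will therefore retain the rinse and analyze the buffer recordings conventionally.

1. We will verify from the tracer that the gradient remained stable.
2. We will exclude detached and rolling cells using rules set before unblinding.
3. We will calculate each cell's chemotactic index as its net displacement toward higher fMLP divided by its path length. Speed will be path length divided by elapsed time.
4. We will average both measures within each donor and treatment, and confirm that vehicle cells have a positive mean index.
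5. We will report paired differences with 95% confidence intervals.

A lower index with preserved speed will be read as impaired steering. If both fall, we will also consider a general motility defect.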